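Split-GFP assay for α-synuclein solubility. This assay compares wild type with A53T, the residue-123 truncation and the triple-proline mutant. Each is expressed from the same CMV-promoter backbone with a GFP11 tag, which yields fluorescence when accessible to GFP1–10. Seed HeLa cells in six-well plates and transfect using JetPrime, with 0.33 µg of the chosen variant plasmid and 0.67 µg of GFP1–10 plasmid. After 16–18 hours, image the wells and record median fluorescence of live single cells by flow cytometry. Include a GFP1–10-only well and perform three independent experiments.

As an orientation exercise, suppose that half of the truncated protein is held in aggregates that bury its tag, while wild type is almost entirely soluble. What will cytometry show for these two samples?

The truncated sample will be dimmer, giving roughly half the wild-type fluorescence after subtraction of the GFP1–10-only background. Buried tags cannot complement GFP1–10, so only the soluble half contributes, whereas nearly all wild-type tags are available.

Lower expression could also dim a sample, but the shared promoter, backbone and DNA dose should keep production similar, and three experiments will average out transfection differences. The twofold excess of detector plasmid helps keep the signal proportional to accessible tag. With most cells transfected, as is usual for HeLa, expect both medians to lie above the control, with the truncated protein's distribution clearly shifted towards lower fluorescence.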